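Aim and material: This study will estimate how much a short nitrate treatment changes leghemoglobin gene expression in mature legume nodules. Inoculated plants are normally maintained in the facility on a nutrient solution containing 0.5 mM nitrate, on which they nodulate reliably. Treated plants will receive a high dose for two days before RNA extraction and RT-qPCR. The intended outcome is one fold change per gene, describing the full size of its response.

The conventional analysis divides expression on the maintenance solution by expression at the high dose, but the maintenance solution may itself repress leghemoglobin. Successful nodulation does not exclude this. Losing a fraction f from the baseline scales the measured fold repression by (1 − f), so a halved baseline halves the answer.

We will therefore withhold nitrogen from inoculation onward and define plants that never receive nitrate as the reference. During the final two days, other groups will receive 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl as a salt control. All will be sampled at one age, and each transcript will be normalized to the geometric mean of two validated reference genes.

The primary estimate will be expression at 0 mM divided by expression at 5 mM. The secondary estimate will be f, calculated as one minus the ratio of expression at 0.5 mM to that at 0 mM. Evidence for low-dose repression rests on short exposures in Lotus japonicus, so we will measure its size in our own material.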